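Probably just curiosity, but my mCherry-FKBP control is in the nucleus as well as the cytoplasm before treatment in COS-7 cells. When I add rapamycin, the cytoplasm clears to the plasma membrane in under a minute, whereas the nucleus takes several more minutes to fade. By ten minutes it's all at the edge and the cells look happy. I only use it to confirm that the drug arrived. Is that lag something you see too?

That lag is expected, and nothing is wrong. mCherry-FKBP is only about 40 kDa, small enough to diffuse through nuclear pores, so it fills both compartments before treatment.

Rapamycin reaches the nucleus quickly, but your FRB anchor is at the plasma membrane. Cytoplasmic molecules meet it within seconds, whereas nuclear ones must first get out through the pores, which takes minutes for a protein that size. The membrane traps them as they emerge, so the nucleus gradually drains. Complete clearance by ten minutes also tells you that those cells have enough anchor to hold all the cargo.

For confirming drug arrival, use the first drop in cytoplasmic signal and carry on as you are. A small region of cytoplasm away from the nucleus usually gives a cleaner readout than the rim, because COS-7 cells are so flat.

The lag would only matter if an experimental cargo also had a nuclear pool and you wanted precise kinetics, since that pool could add a slow second phase of recruitment. Adding a nuclear export signal usually takes care of that, but your control doesn't need one.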